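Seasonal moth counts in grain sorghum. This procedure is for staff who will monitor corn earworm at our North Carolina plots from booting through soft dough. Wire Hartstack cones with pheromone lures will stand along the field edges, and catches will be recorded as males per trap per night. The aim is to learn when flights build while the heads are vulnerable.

1. Prepare white and yellow cheesecloth that is dyed, fixed and washed free of any detergent use. White-wrapped cones capture more males than bare ones, and yellow can rival or surpass white.
2. Fasten it around the cone and the collector together, because a wrapped collector alone has no clear effect.
3. Place white, yellow and bare traps 20 m apart in two or more blocks to measure the local benefit. It can be near 1.4-fold, 1.8-fold or fivefold, so never assume the largest.
4. Rotate positions on each of six nights and interchange lures, to even out site and bait differences.
5. Express each type's catch as a proportion of the nightly total, since flight activity fluctuates.
6. Record the trap type with every count, because spray thresholds for bare traps may not transfer.

Why should cloth matter at night? Males locate traps with vision as well as pheromone. They probably respond to brightness against the foliage rather than hue. What makes the gain so variable has yet to be worked out.

Use a wrap through soft dough if it consistently leads bare wire, and otherwise keep the traps bare.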